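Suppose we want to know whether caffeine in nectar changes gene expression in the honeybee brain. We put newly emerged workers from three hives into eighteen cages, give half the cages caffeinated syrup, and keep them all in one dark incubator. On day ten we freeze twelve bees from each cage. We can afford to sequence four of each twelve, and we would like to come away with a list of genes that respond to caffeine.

Take any four, and your list may credit caffeine with the effects of growing up. By day eight, some caged workers resemble foragers while their sisters still resemble nurses. That difference involves hundreds of brain genes, and one treatment can get more foragers by luck.

So classify the bees before you choose. Weigh each body and gut, and score the hypopharyngeal glands blind. Soak the unwashed, gutted abdomen in hexane for ten minutes, concentrate to about 100 µL, and measure its cuticular hydrocarbons by gas chromatography–mass spectrometry. Cluster the relative abundances using Euclidean distances and Ward's criterion, including known nurses and foragers from your hives to label the clusters. Forager-like bees should average lighter, with smaller glands.

Next, use a binomial mixed model on all the bees to ask whether caffeine changes the forager share. If it doesn't, sequence the same mix of states from both treatments. Fit expression ~ treatment + state + batch, with cage nested in colony as random effects. If it does, matching would erase part of the real effect, so choose randomly and report results with and without state.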